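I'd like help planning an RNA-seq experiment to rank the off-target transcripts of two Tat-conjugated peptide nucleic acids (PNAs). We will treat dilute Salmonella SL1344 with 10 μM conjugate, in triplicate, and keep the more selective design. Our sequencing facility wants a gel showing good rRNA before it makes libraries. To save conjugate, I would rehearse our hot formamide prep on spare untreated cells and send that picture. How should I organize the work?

The rRNA pattern from conjugate-treated bacteria depends on how the RNA is extracted, in a way that untreated cells do not reveal. Under your conditions, hot formamide gives markedly shifted 23S and 16S bands after Tat-PNA treatment, even with column cleanup. Scrambled conjugate does the same, while water and free Tat give normal bands. Your rehearsal picture would therefore misrepresent the samples being sequenced.

Whether the shift distorts read counts is unsettled. Lysozyme followed by RLT buffer avoids it and gives RNA adequate for RNA-seq, so build the experiment on that.

1. Set up triplicates of both candidates, scrambled conjugate, free Tat and water. Use 4–5 × 10^6 cfu per sample at 10^6 cfu/ml, and treat for 15 minutes.
2. Mix with RNAprotect Bacteria and hold at room temperature for 10 minutes.
3. Spin for 20 minutes at 21,100 × g and 4°C.
4. Resuspend in TE, pH 8.0, containing 0.5 mg/ml lysozyme. Allow 5 minutes at room temperature, with three 5-second bursts of vortexing.
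5. Add 3.5 volumes of RLT, followed by ethanol to a final 60%. Keep both the lysozyme and the RLT, since it is the complete procedure that is known to work.
6. Purify on miRNeasy columns.
7. Load 60–100 ng on a 6% polyacrylamide gel with 7 M urea in 1× TBE, and stain with SYBR Gold. Include RNA from each intact conjugate, and expect its bands to line up with the water control.

The gel uses a portion of the real preparations, so it needs no separate rehearsal. Send the facility that picture, have all libraries made from the lysozyme and RLT extracts, and rank the two candidates' off-target effects from those libraries.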